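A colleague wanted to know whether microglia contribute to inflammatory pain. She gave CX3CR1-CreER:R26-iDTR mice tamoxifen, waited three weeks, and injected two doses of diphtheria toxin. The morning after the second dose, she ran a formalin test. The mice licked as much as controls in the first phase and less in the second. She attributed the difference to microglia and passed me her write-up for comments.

Her conclusion is premature. Despite the three-week wait, the toxin also kills dorsal root ganglion macrophages, which can promote pain, so her session probably measured both losses. She should repeat it three days after the final dose, when ganglion macrophage numbers are back but spinal microglia remain mostly missing. Because that timing has limited support, she should then stain those same mice, using Iba1 for spinal cord and ganglia and F4/80 for paw skin. Only the cord should show depletion. Her spared first phase cannot establish specificity, since macrophage loss can give the same pattern.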